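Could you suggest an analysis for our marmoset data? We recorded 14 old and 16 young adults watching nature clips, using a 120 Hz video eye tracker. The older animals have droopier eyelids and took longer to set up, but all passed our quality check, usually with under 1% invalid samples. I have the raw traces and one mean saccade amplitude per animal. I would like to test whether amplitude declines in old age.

First establish whether the older animals were tracked less well. Eyelids can briefly hide the pupil, and at 120 Hz a few missing samples can cut a saccade short or remove it. Large saccades last longer and are hit more often, so a simple comparison could mistake dropout for aging.

1. Calculate percent invalid samples per animal during the analyzed clips. Run a rank-sum test between groups and plot amplitude against loss. Without overlap in loss, regression cannot separate the explanations.
2. Fit `amplitude ~ age_group + sex`.
3. Most importantly, refit with `percent_invalid` as a continuous covariate. Do so even though aging may cause the droop, since a hidden pupil changes what the camera measures.
4. Present both age estimates and the loss slope with confidence intervals. If a few animals dominate, also try `log(1 + percent_invalid)`.

An age effect that persists is robust to this check. One that fades cannot be distinguished from tracking quality, although it may be real. Direct evidence for the clipping mechanism is thin, so let your two fits show how much loss matters here.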